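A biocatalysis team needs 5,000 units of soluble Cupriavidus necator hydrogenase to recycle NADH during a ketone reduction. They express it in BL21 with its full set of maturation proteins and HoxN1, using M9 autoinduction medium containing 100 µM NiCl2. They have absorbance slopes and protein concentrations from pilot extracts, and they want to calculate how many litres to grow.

Only mature complexes contribute to the slope, and each contains one nickel atom. Nickel demand in µM therefore equals yield in mg/L divided by mass in kDa, so 24 mg/L at 200 kDa holds just 0.12 µM.

Incomplete uptake makes this a lower bound, and the best supply must be measured. With HypA and HypB, this enzyme needs only 1 µM in M9 autoinduction. With HoxN1, 25–100 µM depresses activity and growth, so scaling the pilot directly probably overstates the volume required. Yet the IPTG-induced regulatory hydrogenase can benefit up to 100 µM even with a permease. Findings vary between labs for unexplained reasons, so check before scaling.

Grow triplicates at 0, 0.3, 1, 5, 25, 100 and 500 µM, recording growth. Because 1 mM NADH has an absorbance of 6.22 over 1 cm, U/mg equals (ΔA340 per minute × assay mL)/(6.22 × path in cm × mg protein). Select the smallest dose giving peak activity. At that dose, the litres required equal 5,000/(U/mg × mg extract protein per litre of culture).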